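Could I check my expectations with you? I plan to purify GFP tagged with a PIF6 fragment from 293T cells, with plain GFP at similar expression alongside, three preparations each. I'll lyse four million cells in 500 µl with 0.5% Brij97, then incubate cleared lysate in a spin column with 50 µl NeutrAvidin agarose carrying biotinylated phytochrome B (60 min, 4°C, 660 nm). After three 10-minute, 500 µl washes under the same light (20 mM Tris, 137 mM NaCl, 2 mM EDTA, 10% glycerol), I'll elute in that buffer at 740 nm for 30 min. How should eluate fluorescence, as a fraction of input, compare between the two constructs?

Red light puts phytochrome B into its PIF-binding state and 740 nm light switches it back, so only the tagged GFP has a specific route onto and off the beads. The phytochrome stays anchored through biotin, and neither wavelength should appreciably bleach GFP.

The main way plain GFP could reach your eluate is in trapped liquid or by weak sticking. If roughly 50 µl remains after each step, each 500 µl wash dilutes it about tenfold, leaving around 0.01% of input after the initial drain and three washes. Spinning should improve on that. Carryover would need to be hundreds of times greater to confuse the comparison. GFP also sticks little to agarose, and because you elute in the wash buffer, nothing changes that would suddenly release it.

You could lose some tagged protein during washing, because 660 nm light continually cycles phytochrome between its states, briefly releasing PIF. However, most of the phytochrome is in the binding state at any moment, and its high concentration within the beads favours recapture. That should reduce yield without erasing the difference.

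Expect a substantial fraction of the tagged GFP fluorescence in the eluate, roughly tens of percent of input depending on bead capacity and expression, while plain GFP should be near the blank and well below 1%. Subtract the appropriate buffer blanks and multiply each reading by its fraction's volume before comparing. Your plan should show that contrast as it stands.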